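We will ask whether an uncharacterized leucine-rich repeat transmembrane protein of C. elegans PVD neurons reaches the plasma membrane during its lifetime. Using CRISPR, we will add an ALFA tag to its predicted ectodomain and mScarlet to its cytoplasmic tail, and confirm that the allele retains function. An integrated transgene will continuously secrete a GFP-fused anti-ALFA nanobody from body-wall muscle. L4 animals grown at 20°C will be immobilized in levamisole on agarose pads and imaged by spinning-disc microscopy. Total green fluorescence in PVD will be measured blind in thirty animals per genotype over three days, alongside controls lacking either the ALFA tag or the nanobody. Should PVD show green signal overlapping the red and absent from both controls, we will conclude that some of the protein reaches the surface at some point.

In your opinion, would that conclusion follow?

What I need to establish is whether the nanobody could meet the tag, or appear to, without the protein ever facing the outside of PVD.

I will start with the fluorescence. Gut granules glow green, and mScarlet could contribute a little green emission that would overlap the red perfectly. Animals lacking the nanobody retain both sources, so that control covers them. Secreted nanobody could also stick around the dendrites or enter by bulk uptake, but this would happen in animals lacking ALFA too.

Next I wonder what binding does to the protein. A tightly bound nanobody carrying GFP could hold it at the surface, promote its internalization, or remain in lysosomes after the protein has been degraded. That would undermine a measurement of how much protein is currently on the surface. However, the claim is only that some gets there at some time, and all these effects follow an initial exposure. Internal green signal is therefore still informative. Levamisole contracts the secreting muscle, and mounting stresses the animal, but brief immobilization is unlikely to create a trafficking route. The tags could alter sorting, although endogenous expression and retained function make a wholly artificial destination unlikely.

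Could the partners first meet inside the cell? Leaky transgene expression in PVD would allow binding in the endoplasmic reticulum, and neither control would exclude it. However, standard body-wall muscle promoters are well restricted, and nothing here suggests otherwise. Nanobody swallowed in fluid might also meet protein delivered directly to endosomes. That remains formally possible, but it requires a special route and appreciable fluid uptake, whereas surface capture is the much simpler explanation for this kind of protein.

I would go ahead as planned, and I am fairly confident that the conclusion would follow from the stated result. The remaining risk of purely internal binding seems small, and the wording appropriately claims nothing about how much protein reaches the surface or how long it stays.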